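Can an identical assay make an unfair comparison? Replication origins are often compared by measuring newly copied DNA at one nearby site. That DNA forms a peak, so a deletion that brings the site nearer the origin's key motifs can make it seem stronger. Any measurement can mislead in this way if its target shifts between groups.

**Exercise**

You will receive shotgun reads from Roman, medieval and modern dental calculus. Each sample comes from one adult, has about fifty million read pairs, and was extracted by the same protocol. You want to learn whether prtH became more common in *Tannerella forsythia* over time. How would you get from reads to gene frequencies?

**Solution**

Just as the PCR site must occupy an equivalent position, the reads counted must represent an equivalent organism. Otherwise, older samples rich in a relative without prtH would produce a spurious rise.

Ancient calculus often contains *Candidatus* Tannerella abscondita, which maps to *T. forsythia* but has neither prtH nor forsylisin. Direct mapping can therefore invent a gain of virulence.

Begin with de novo assembly of each sample. Retain bins at least 50% complete and under 10% contaminated, and cluster them with genomes from across the genus at 95% average nucleotide identity. Select references afterwards, confirm absences with reads, and calculate each period's frequency using only the *T. forsythia* cluster.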